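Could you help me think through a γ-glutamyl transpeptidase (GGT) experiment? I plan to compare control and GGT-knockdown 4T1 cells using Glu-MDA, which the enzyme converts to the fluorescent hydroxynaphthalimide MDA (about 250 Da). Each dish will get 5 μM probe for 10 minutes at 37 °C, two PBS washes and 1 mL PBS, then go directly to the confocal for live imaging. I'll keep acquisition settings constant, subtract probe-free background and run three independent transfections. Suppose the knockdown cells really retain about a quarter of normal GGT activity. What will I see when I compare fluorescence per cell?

The detail that stands out is that MDA is small and has nothing to anchor it in the cell. Once you replace the probe solution with clean PBS, some will diffuse out, so the question is whether you could lose enough to erase or distort the difference.

That would require either nearly complete loss before the first image or very different losses from the two groups. Hydroxynaphthalimides are largely ionised at cytosolic pH, which slows their passage across membranes, and the aromatic core also associates with proteins and membranes. With two brief washes and immediate imaging, I would expect useful signal to remain. Both groups are also 4T1 cells handled in the same way, and passive leakage removes about the same fraction from a bright cell as from a dim one. That lowers both intensities while preserving their ratio.

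Ordinary timing differences are small beside your effect. As a rough illustration, if the signal halved every ten minutes, a two-minute delay would cost about 13%. To cancel a fourfold difference, you would have to image the controls twenty minutes later after washing than the knockdowns. Staining each dish in turn and taking it directly to the microscope avoids that.

You should therefore see bright control cells and clearly dimmer knockdown cells in all three transfections. Ten minutes with 5 μM probe is unlikely to exhaust the substrate, so product formation should roughly track enzyme activity. After background subtraction, expect mean fluorescence per knockdown cell to be roughly a quarter of control, perhaps somewhat higher because uncleaved probe contributes a little signal that a probe-free blank does not remove. Individual cells will vary, and any that escaped transfection may remain bright, so average across all the cells in each field. The overall result should be a reproducible drop of roughly three- to fourfold.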